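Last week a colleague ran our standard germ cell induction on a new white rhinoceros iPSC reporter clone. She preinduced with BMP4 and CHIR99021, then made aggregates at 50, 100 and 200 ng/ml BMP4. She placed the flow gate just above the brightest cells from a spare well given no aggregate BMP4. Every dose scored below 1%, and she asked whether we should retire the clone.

Most people would try more BMP4 first, but after preinduction with BMP4 and a WNT agonist, that can suppress induction. Her spare well may have held the most germ cell-like cells, pushing the gate above every real positive.

She should regate using undifferentiated and reporter-free cells, then repeat the series with zero as a fully replicated condition. She can choose by day 4 percentage and positive cells per aggregate, confirming germline markers after sorting. The effect is sparsely documented, so her own titration must decide whether this clone works best at zero.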